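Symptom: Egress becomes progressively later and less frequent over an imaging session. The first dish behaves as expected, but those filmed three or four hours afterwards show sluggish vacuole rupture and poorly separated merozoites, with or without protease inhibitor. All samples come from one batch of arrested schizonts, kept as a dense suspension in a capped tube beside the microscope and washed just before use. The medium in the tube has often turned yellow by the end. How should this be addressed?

The schizonts are most likely deteriorating in the holding tube. A dense, capped suspension quickly consumes glucose and accumulates lactic acid, which accounts for the yellow medium, and washing just before use cannot reverse the damage. Beside the microscope, they may also be cooling.

Keep the stock under proper culture conditions instead. Dilute purified schizonts to about 0.1 to 0.2% haematocrit, roughly 10 to 20 µl of pellet per 10 ml, in complete medium containing the arresting inhibitor. Hold them as a shallow layer in a gassed flask at 37°C, and replace the medium if its colour starts to shift. Remove only enough for each dish, wash twice in warm medium and keep the time from washing to imaging constant. If the incubator is far away, use individually gassed flasks in a portable one, so that each is opened only once.

The second likely contributor is the length of the arrest. Even well-fed schizonts lose quality when held mature for too long, so aim for about 3 to 4 hours in total in PKG inhibitor, including the time before the session. For long sessions, stagger two or three cultures so that they mature a couple of hours apart, and purify and arrest each in turn. Simply adding inhibitor later to part of the same batch will let its most mature cells egress.

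To distinguish these causes, split one batch between the usual tube and a dilute, gassed flask, then compare egress at the start and after four hours. If only the tube declines, better storage is sufficient. If both decline, shorten the arrest. If freshly prepared schizonts also do badly late in the session, check the temperature at the dish and replace the imaging medium, which turns alkaline when left warm and open.

If staggering is impractical, limit each batch to about two hours of imaging. Alternate the order of conditions, finish with a repeat control, and treat existing timings from late dishes as unreliable.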